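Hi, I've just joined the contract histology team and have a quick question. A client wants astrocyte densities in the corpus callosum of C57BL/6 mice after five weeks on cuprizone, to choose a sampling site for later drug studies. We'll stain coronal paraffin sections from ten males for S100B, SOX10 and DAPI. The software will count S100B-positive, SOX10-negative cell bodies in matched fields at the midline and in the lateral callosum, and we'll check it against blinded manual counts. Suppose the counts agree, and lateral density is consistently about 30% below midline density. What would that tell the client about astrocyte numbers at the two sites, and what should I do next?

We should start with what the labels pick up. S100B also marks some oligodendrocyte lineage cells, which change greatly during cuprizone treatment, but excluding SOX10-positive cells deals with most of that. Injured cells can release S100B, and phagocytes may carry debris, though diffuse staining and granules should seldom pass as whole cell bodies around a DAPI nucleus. None of this establishes that we find all the astrocytes, only that the cells we count probably are astrocytes. To compare sites, we need S100B to detect a similar proportion in both. Astrocytes vary from region to region, so is that safe to assume? Our manual check cannot say, since it relies on the same stain.

Principle takes us no further, and the rest comes from what has been found experimentally with these markers. In cuprizone-treated mice, S100B usually labels nearly every GFAP-positive cell at the callosal midline but can be absent from up to roughly a third of the lateral ones. The evidence for that size is thin, so we should not adjust our counts by it. It is nevertheless enough to produce our entire difference, and double labelling would reveal whether it has.

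We should tell the client that the sites cannot yet be ranked by astrocyte density, because the lateral count may be selectively low. Next, we stain further sections for GFAP, S100B, SOX10 and DAPI, and base the comparison on SOX10-negative cell bodies positive for either astrocyte marker.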